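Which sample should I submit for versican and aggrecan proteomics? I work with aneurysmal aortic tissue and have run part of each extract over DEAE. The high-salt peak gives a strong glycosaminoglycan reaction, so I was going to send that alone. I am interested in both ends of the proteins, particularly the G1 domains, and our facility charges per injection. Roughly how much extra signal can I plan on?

For G1, plan on less signal than your starting extract would give. Aneurysmal tissue contains plenty of cleaved G1 that carries no glycosaminoglycan, so it elutes ahead of the peak you chose. Your strong reaction says nothing about where those fragments went.

The cleanup is also modest. Many other proteins remain, and the proteoglycan share of intensity only about triples. For any peptide at equal loading, the gain is approximately f/p, where f is the proportion of molecules containing it that you recover and p is the proportion of all protein recovered. Here G1 recovery falls short of protein recovery.

Submit the unfractionated material for total extractable G1. Add the high-salt peak if you want the chain-bearing forms, and examine G3 alongside G1 there. G3 tends to improve, although it may come from C-terminal fragments as well as intact molecules. Ask for results by domain, since opposing changes can cancel in a protein total.

These expectations rest on limited patient evidence, so spend your first injections on a few identically digested extract and peak pairs.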